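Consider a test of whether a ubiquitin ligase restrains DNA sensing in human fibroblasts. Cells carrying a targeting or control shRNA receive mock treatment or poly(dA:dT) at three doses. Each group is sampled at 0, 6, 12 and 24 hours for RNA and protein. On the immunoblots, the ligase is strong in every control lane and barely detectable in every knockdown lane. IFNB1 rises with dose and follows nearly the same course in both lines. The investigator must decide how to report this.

A negative knockdown result is informative only if the lines still differed in the target while they were responding. This can fail when a stimulus restores the silenced transcript, which may happen within a day and without any change in control cells. Where silencing has been verified only at rest, the target must be measured in the stimulated samples, and its return calls for a knockout or inhibitor.

Here the blots already cover stimulated cells from the start of treatment through the last harvest. The protein stays depleted, so recovery of the target does not explain the matching responses, and the ordinary analysis applies.

Subtract the reference Cq from the IFNB1 Cq for each sample. Compare induction between lines by testing the shRNA-by-stimulus interaction on these values across independent experiments, and give the estimate with its confidence interval. Report that depleting the ligase did not detectably alter IFNB1 induction under these conditions. As usual, that statement leaves open whether the ligase has no role, is bypassed, or is redundant with another protein.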